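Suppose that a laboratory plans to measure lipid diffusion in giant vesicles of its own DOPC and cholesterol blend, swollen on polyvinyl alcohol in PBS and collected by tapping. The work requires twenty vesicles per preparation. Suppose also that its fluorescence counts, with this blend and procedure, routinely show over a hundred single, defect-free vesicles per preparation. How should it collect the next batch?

Tapping causes trouble when pure DOPC is swollen on polyvinyl alcohol in PBS at room temperature. The lipid forms crowded, attached hemispheres that come away in clusters, and gentle pipetting just above a lightly loaded film is needed to free singles.

That behavior is unproven for cholesterol blends, so the harvest itself is the guide. Here the counts apply to the exact lipid, buffer and handling to be used, and they show several times more good vesicles than the measurement requires. The laboratory should tap as usual and proceed with its diffusion measurements.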